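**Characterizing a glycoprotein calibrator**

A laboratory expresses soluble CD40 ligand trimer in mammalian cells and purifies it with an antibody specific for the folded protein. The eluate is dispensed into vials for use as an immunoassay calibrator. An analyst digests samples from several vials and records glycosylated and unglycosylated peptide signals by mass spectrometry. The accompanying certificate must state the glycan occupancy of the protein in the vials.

Begin by defining the population that the number must describe. When the target is all secreted trimer, a conformation-dependent antibody can inflate occupancy even far from its epitope, and tag capture followed by size exclusion is needed. Here the certificate concerns the antibody-purified product itself, so molecules that escaped capture have no bearing on it. The analyst should use the existing data, dividing the glycosylated peptide signal by the sum of glycosylated and unglycosylated signals for each site measured. The result goes on the certificate unadjusted, together with the purification route.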